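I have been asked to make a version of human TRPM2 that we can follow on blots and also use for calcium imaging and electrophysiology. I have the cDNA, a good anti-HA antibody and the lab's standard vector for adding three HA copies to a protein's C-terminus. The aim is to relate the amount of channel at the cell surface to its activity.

Most people would clone straight through into the repeats and accept a surface band as validation. I would get that band, but from a channel with hardly any peroxide response and badly diminished ADP-ribose currents. Human TRPM2 tolerates one C-terminal HA far better than three.

So I will join the channel in frame to the first repeat, insert a stop as the very next codon, and sequence across it. That should retain most function. Since nobody should assume it retains all, I will test both stimuli against untagged and mock controls.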